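Agrobacterium is used to carry new genes into plant tissue, usually during two or three days of joint culture. Impatiens bud clusters take up little in that time and appear resistant. Given six or seven days, they transform well, although their need for longer is unexplained.

A clearing assay for bacteria-bursting enzymes can be equally unfair. Weakened variants may sit through a long lag before rapidly clearing the suspension, so a run fitted to the normal enzyme shows nothing. In both, time allowed for a quick performer is too short to reveal a slow performer's ability.

**Exercise**

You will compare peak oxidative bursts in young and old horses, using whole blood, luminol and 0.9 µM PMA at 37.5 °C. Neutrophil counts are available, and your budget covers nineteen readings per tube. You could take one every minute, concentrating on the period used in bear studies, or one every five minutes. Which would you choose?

**Solution**

The first option buys detail but ends at 18 minutes, on the strength of another animal's speed. Bears, peaking at 10–15 minutes, correspond to the normal enzyme, and horses to the lagging variant. Every peak would be underestimated, and an age difference in speed could be mistaken for one in strength.

Choose the second. Horse blood under these conditions peaks at about 50–60 minutes, an unexplained fact that the analogies alone could not supply. Nineteen readings from time zero, five minutes apart, cover the necessary minimum of 90 minutes. Because the evidence for this timing is limited, first check in a few horses of each age that the signal falls again. If a maximum comes near the end, budget for further readings.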